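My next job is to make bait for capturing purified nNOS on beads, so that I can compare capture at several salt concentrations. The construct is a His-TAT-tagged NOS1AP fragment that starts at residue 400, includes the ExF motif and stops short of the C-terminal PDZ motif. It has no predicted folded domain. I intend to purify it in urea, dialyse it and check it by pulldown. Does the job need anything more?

Denaturing purification causes trouble when the complete fragment has to put its terminal motif into the nNOS PDZ pocket. That material competes about thirtyfold more weakly than native material, even though it still binds fairly well.

My construct ends before that motif, however. All I am asking of it is ExF anchor binding, and the version without the terminal motif binds equally well from either kind of preparation. A pulldown therefore tests exactly the function I need. I will purify in urea, dialyse, confirm capture and start the salt series.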